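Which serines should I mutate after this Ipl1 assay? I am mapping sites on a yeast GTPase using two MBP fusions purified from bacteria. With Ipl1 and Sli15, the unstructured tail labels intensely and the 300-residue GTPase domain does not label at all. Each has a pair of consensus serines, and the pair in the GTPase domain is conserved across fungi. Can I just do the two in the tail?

A bacterial fragment can stay unlabeled, perhaps through misfolding, even when a shorter piece of it labels efficiently. Nobody knows how often, so test your GTPase domain before dismissing it. Express about 200 residues around its serines and a nested piece of about 120, cutting at loops within the domain. If either shows reproducible, Ipl1-dependent labeling, mutate those conserved serines too, however intense the tail signal is. Drop them provisionally only if short, soluble pieces also fail. Check any new site in native protein, because trimming can expose buried residues.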